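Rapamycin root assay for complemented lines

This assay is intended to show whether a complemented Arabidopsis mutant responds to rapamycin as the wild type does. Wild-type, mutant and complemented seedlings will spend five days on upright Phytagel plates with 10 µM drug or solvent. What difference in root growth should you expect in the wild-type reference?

Most people would first measure the roots on the last day, and would find the wild type barely affected. Its inhibition is over in one or two days, so later growth dilutes the effect you need as a reference. Use this procedure instead.

1. Pour all plates with 0.1% DMSO, so that the solvent cannot account for a difference.
2. Mark tips on transfer and every following day, then scan. The gaps preserve each day's elongation.
3. Divide each day's mean gap on drug by the matching gap for that genotype on solvent. This corrects for differences in vigour and keeps early losses out of later readings.
4. Plot all three genotypes, because the others may not share the wild type's dip and return towards 1. Totals are suitable only for inhibition that lasts.
5. Repeat the assay to check that the dip clearly and reliably separates wild type from mutant. Without that separation, you cannot judge rescue.
6. If it does, try the same early window for all three, probably days one and two, and record whether the early response is restored.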